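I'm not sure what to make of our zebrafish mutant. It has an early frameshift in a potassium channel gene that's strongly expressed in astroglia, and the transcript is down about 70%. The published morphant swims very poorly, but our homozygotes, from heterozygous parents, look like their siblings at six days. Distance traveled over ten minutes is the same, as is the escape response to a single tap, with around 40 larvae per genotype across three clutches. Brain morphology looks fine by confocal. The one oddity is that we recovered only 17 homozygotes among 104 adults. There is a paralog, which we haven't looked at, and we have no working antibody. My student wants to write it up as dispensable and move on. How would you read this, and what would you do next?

I'd read this as no obvious larval defect under mild conditions, which falls short of dispensable. The reduced transcript suggests nonsense-mediated decay, which can upregulate related genes, so paralog compensation is the first thing to test. The morphant phenotype could well be off-target, and your allele might retain some function.

The adult count is inconclusive. You expected 26 homozygotes, and 17 is borderline (p about 0.04) for something noticed afterward. Genotype a new cohort of about 200 and follow survival, rearing genotypes at equal density.

Meanwhile, run qPCR for the paralog in mutant and wild-type sibling heads, and sequence the mutant cDNA for splicing that restores the frame, checking for downstream start codons too. Inject the morpholino into a heterozygous incross and score blind. If homozygotes are spared, that supports compensation. If they also swim poorly, suspect off-target effects or residual protein.

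I'd also challenge the larvae, because glial potassium buffering matters most during sustained activity. Try repeated taps and a low pentylenetetrazole series, around 1 to 5 mM.

If anything points to compensation, knock out the paralog in F0 mutants, or make a promoter deletion, which avoids triggering the decay response. If everything is negative, including survival, your student can write that the gene is not required for the behaviors tested.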